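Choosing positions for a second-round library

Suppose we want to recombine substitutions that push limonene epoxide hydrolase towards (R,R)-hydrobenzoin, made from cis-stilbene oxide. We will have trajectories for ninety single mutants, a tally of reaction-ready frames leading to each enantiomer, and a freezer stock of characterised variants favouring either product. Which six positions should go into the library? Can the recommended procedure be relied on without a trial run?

1. Hold off choosing positions. These near-attack tallies misassign about half the preferences, even with longer simulations, so the library would inherit their errors.
2. Trial them on the freezer variants. Demand both preferences recovered and better accuracy than guessing the majority, because lopsided sets flatter predictions.
3. Trial any DFT transition-state comparison likewise, because its support is slim. Read only which state lies lower, since gap sizes are unreliable, and confirm experimentally.
4. Measure enantiomeric excess. Only this route needs no predictive trial, so unless the tallies pass, pick all six positions from measurements.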